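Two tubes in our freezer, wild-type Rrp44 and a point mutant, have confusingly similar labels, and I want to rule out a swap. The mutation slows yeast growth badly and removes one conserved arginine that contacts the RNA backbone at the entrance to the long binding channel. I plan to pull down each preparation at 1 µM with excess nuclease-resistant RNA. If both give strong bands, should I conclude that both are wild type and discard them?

No, because correctly labelled tubes could give exactly that result. A protein missing one peripheral contact can pull down much like wild type despite a severe phenotype, probably because the rest of the channel compensates. That would be my starting prediction for your Rrp44 mutant.

First, establish identity directly. Submit both preparations for peptide mass spectrometry, choosing a digest that covers the substituted position. Sequence the expression plasmids too, remembering that this cannot reveal a later tube swap.

Next, find out how the verified proteins behave in your hands, since experience with such mutants differs among groups. Run them in parallel with the same RNA, buffer and washes, include beads lacking RNA for each, and express recovery as a fraction of input.

Comparable recovery above the bead background means that the mutant still binds well in that setting. To say whether it binds as tightly, determine Kd by gel shift or biolayer interferometry. It qualifies as a non-binding control only if recovery is at background.

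Keep both tubes, and label them according to the mass spectrometry.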